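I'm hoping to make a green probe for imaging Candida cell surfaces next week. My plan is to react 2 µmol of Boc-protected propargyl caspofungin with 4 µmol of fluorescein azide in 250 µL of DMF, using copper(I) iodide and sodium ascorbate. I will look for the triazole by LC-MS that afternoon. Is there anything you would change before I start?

Yes, add 2,2′-bipyridine at the outset. Despite its Boc groups, this alkyne can give no triazole without a ligand, while with bipyridine it couples well. As a first guess at loadings, use 0.4 µmol each of bipyridine and copper(I) iodide, with 0.8 µmol of ascorbate. Because the outcome varies among laboratories, run a tiny matching reaction without bipyridine at the same temperature, and compare the two by LC-MS after four hours at room temperature. Put your main portion in the vial with the ligand.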